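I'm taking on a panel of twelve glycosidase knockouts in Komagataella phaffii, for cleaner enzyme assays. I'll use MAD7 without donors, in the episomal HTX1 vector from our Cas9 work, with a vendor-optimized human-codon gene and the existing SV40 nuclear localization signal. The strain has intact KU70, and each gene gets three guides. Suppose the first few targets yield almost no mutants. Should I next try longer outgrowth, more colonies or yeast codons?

Defective end joining from a ku70 deletion would be the obvious fear in donor-free work, but this strain retains the gene.

All three options leave in place a component whose only recommendation is that it worked with another protein. When parts depend on their partners, one inherited mismatch can hold back a whole system, and adjusting things around it may achieve little. In my vector, the inherited part is SV40. I could end up screening hundreds of colonies, or labelling accessible genes as difficult, because every target shares the same weak editor.

What's known for this yeast is that SV40 generally fails MAD7 despite working for Cas9, while the host's Set7 signal makes human-codon MAD7 far more effective. The cause is unresolved, and I couldn't have predicted the pairing. Nor are yeast codons a safe upgrade, since host-optimized MAD7 can give no editing at all with Set7.

So I'll choose gene and signal as a unit. I'll order an exact human-codon sequence validated with Set7, omit its stop codon, and add the Set7 signal and a stop in frame, removing SV40. The vendor must not reoptimize it. If that sequence is unavailable, I'll compare several human versions with Set7. I'll pilot on GUT1, checking transformant yield against empty vector, scoring 40–70 colonies on glycerol and sequencing several, then return to the glycosidases with the best pair.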